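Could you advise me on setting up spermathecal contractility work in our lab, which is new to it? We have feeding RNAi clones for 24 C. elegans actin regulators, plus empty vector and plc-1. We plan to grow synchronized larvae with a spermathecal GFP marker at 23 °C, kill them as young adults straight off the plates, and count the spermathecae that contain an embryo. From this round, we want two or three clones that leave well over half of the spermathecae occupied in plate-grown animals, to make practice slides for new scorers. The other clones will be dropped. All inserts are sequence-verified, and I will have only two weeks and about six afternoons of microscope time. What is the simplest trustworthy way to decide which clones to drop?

We only need a few clones that reliably make good slides, so let's ask what could make us keep a bad one.

Weak RNAi could hide a real regulator even while plc-1 works, but that clone would make poor slides anyway, and dropping it says nothing about the gene. Occupancy also can't distinguish poor contraction from a faulty exit valve, yet either gives trainees an embryo to recognize. The inserts are verified, and even an off-target effect would serve our purpose.

Could a clone pass the screen and then fail on the practice slides? That would worry us if the conditions changed, but both use plate-grown animals, and killing them straight off the plates leaves little time for occupancy to shift. A clone that delays development or blocks ovulation could score low, but again it would be inconvenient for slides made on this schedule.

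Could we, as beginners, miscount? The GFP marks the spermatheca, and we want a large effect, with empty vector showing us mostly empty organs and plc-1 mostly occupied ones. Those controls go through the same preparation and reveal whether we can tell the two apart.

The plan is therefore right as it stands. We can score eight clones plus both controls on each of three afternoons, covering 8 × 3 = 24 clones, with about 25 animals apiece and cultures staggered to match ages. We rank clones by the fraction of spermathecae occupied, keep the top two or three that are well over half, say 70% or more, and drop the rest. The remaining afternoons go to making the slides.

I'm confident this will pick out strong clones if the set contains them, though less sure that as many as three will qualify.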